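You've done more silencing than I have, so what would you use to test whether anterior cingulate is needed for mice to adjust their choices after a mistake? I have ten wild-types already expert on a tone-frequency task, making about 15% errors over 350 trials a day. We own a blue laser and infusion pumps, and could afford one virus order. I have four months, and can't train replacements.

I'd use optogenetics, spending the order on the soma-targeted inhibitory opsin stGtACR2 in an AAV with a CaMKII promoter. It works with your blue laser in wild-types, and lets you silence just after a mistake while leaving the next tone alone.

First, check in your existing data that they do adjust, by slowing, switching or improving after errors. For slowing, compare each post-error trial with the trial before that error to allow for drift. For choices, regress on the tone and the last seven rewarded and unrewarded choices. Disengaged spells on one side can supply many of an expert's errors, hiding or even reversing switching. Look for positive error weights that barely fade with lag, and repetition growing over consecutive errors. If either appears, label engagement with a hidden-state model (a GLM-HMM) and analyse engaged trials separately, checking with simulated history-free mice that the split doesn't itself create switching. If there's still no reliable effect, there's nothing to abolish.

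- Inject about 200 to 300 nl per side, diluted to a few times 10^12 vg/ml, and implant 200 µm fibres in the same surgery. Aim around 1 mm anterior to bregma, 0.3 mm lateral and 1.2 mm below the pia, with the tips just above, using a dual cannula or angled fibres.
- Operate on two mice first to check recovery, then the rest a week or two later. Allow four weeks for expression, resuming training once they've recovered.
- Start at 2 to 5 mW per side, continuous from feedback for about two seconds, ramping down over 200 ms or more to limit rebound, well before the next tone.
- Illuminate a random third of errors and a similar number of correct trials. With roughly 50 errors daily, 20 sessions gives about 350 silenced errors per mouse, fewer if you count only engaged ones.
- Use a masking light throughout, and add sessions with silencing later in the interval to test timing.

I'd give seven mice the opsin and three a fluorophore-only virus, if it can go in the same order, or saline otherwise. The key test is whether light changes the post-error minus post-correct difference, with mouse as the unit. If you split by engagement, judge it from trials before the light, since silencing could itself alter it. Reserve the last three weeks for histology, and confirm suppression by recording if you can borrow a rig.

If the virus would take over a month to arrive, use muscimol through bilateral cannulae (about 100 to 200 nl per side at 0.5 to 1 µg/µl), alternating with saline days. It silences for the whole session, so general impairment is harder to exclude.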